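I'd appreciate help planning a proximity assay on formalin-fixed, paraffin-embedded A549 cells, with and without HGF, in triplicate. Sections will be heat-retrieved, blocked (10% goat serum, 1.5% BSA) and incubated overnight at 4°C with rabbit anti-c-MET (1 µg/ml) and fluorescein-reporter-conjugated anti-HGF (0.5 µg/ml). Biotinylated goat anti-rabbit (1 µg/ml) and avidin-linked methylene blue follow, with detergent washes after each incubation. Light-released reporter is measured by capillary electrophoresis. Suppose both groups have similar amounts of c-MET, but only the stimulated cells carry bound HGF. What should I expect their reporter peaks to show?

Your peak depends on two labels being close together. Illuminated methylene blue generates singlet oxygen, which travels only a short distance, roughly tens to a couple of hundred nanometres, before it decays. It therefore mainly releases reporter from anti-HGF sitting near the antibody stack on c-MET. Formalin should hold bound HGF in place through processing.

The main thing I would weigh is whether antibodies sticking to the fixed section could bring the labels together without any complex. Some of that will happen, but to obscure your result it would have to rival the specific signal. You are using low antibody concentrations, a substantial block matched to the goat secondary, and detergent washes at every stage, so stray reporter should be sparse, and only the fraction near a photosensitizer will count. Both groups are also the same cells, processed alike, with similar c-MET. Sticking should give them a similar baseline, and there is no good reason for it to rise sharply with HGF treatment.

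Heat retrieval can also expose endogenous biotin, which would recruit the avidin-linked photosensitizer. That still needs reporter nearby to produce a peak, and much of this biotin is mitochondrial, away from surface-bound HGF. I would expect it to add a little to the shared background at most. An isotype control in place of anti-c-MET would show how much release is independent of the receptor antibody.

You should expect a clearly larger reporter peak from the HGF-stimulated sections and a small, probably nonzero peak from the unstimulated ones, at the same migration time. Similar c-MET levels will not make the peaks equal, because the reporter is carried by the HGF antibody. Compare peak areas for equivalent amounts of cell material, and read the increase as HGF in close proximity to c-MET, consistent with the bound ligand. The exact fold change will depend on occupancy and background.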